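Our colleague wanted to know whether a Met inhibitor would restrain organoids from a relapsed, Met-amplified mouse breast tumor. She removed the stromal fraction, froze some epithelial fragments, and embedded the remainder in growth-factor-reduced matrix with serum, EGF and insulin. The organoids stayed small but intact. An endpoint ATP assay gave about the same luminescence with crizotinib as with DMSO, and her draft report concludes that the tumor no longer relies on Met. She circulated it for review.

An endpoint assay can show a block in proliferation only to the extent that untreated cells proliferate. These organoids may never have done so. Amplified Met can still require its ligand, HGF, and removing stroma took away a likely source that her supplements may not replace. The conclusion is therefore premature.

She should embed the reserved fragments with 250 ng/mL HGF present from the outset, leaving a few domes unsupplemented. Once qPCR confirms that the amplification persists, she should compare DMSO with 500 nM crizotinib for three days, each in the presence and absence of HGF. Non-amplified organoids provide a specificity control.

Because ATP also reflects metabolism, she should dissociate and count sister wells at the beginning and end. The base-two logarithm of the final-to-initial ratio gives doublings. If HGF adds doublings and crizotinib cancels them, the organoids do rely on Met.

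This explanation rests on sparse evidence, and experience elsewhere is inconsistent. She should test it by also checking whether HGF raises phospho-Met and the drug lowers it in her organoids.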